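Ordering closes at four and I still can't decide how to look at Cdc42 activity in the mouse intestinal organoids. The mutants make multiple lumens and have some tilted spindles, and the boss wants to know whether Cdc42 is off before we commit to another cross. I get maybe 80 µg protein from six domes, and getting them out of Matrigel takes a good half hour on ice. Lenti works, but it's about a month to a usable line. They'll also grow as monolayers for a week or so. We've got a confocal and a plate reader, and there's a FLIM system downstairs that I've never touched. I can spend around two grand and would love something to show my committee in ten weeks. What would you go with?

I'd order a colorimetric Cdc42 G-LISA and run it on monolayers. You can lyse them directly, avoiding the half-hour recovery during which Cdc42 hydrolyzes its GTP. It needs roughly 10 to 50 µg per well, whereas a pull-down needs several hundred.

1. Today, order the kit, a total Cdc42 antibody, and aPKC and ZO-1 antibodies if the budget stretches.

2. In weeks one to three, pilot monolayers on thin Matrigel. Lyse on ice in minimal buffer, clarify and snap-freeze within ten minutes, saving an aliquot for protein measurement. Aim for about 0.5 mg/ml, and check linearity with a dilution series.

3. In weeks four to seven, collect four independent cultures per genotype at matched confluence, withdrawing Y-27632 at least a day beforehand. Run them together in duplicate with the kit's positive control, and blot total Cdc42.

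4. Meanwhile, stain intact organoids for aPKC, ZO-1 and F-actin, and measure spindle angles. That gives your committee a figure whatever the kit shows.

Tell your boss that a normal result won't clear Cdc42, since misplaced activity could cause this phenotype and monolayers may lose the defect. If activity is normal but aPKC is misplaced, a lentiviral Cdc42 FRET sensor on the FLIM system is the next step. With a month to make the line and a new instrument to learn, I wouldn't stake the meeting on it.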